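A spot test is meant to identify the bacteria in which a phage can reproduce. Its evidence is a plaque, a hole in a bacterial lawn, which forms only if successive infections travel through agar. Hosts that yield progeny without such spread get left off the list.

A safety screen for T cell receptors is meant to detect recognition of healthy cells. When its evidence is the cytokine TNFα, it can miss receptors that plainly trigger granule release, probably because cytokines take a stronger stimulus. Each test accepts only a subset of true positives, namely those that also do something else.

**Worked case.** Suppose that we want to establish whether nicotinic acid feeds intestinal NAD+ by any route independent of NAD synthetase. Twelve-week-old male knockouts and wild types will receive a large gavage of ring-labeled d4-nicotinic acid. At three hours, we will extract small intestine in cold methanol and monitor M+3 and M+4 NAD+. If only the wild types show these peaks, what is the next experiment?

Those two peaks also select a subset, the NAD+ that was both newly made and built around the administered ring. Like plaques or cytokine, they are informative when present and inconclusive when absent. Good wild-type signals validate the tracer only for the usual pathway, and we could wrongly declare that no alternative exists.

Knockout intestine can in fact respond with an unlabeled rise. The likely explanation is that BST1 removes the labeled base from nicotinic acid riboside (NAR) and installs endogenous nicotinamide, forming nicotinamide riboside (NR), which bypasses the synthetase.

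Repeat the experiment with vehicle groups for both genotypes, measuring absolute amounts of every form from M+0 to M+4. Within each genotype, subtract vehicle from dosed means for unlabeled, labeled and total NAD+, with confidence intervals. A positive total establishes expansion of the pool. A matching M+0 gain, with increased labeled NAR and unlabeled NR, supports base exchange as the route.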